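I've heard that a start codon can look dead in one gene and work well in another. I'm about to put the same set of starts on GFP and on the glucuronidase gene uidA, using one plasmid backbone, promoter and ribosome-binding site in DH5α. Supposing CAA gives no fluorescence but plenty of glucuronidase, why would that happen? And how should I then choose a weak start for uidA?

The effect is real, but its cause is unsettled. On plasmids in DH5α, CAA yields no detectable GFP while outdoing GTG in lacZ, with promoter, ribosome-binding site, spacer and backbone all held constant. The three usual starts are steadier. ATG leads and TTG equals or passes GTG, although their ratios can still move about twofold.

One plausible explanation is that ribosomes begin at another in-frame start close by. That lacZ construct has an ATG as its third codon, which could sustain expression. Differences in assay and growth phase may also play a part. Activity from your CAA construct therefore wouldn't prove that ribosomes initiate well at CAA.

I would proceed in this order.

First, read both constructs for about ten codons each way from the start, and record any ATG, GTG or TTG in frame. Finding none doesn't guarantee that the GFP values will carry over.

Second, make sure that your set includes ATG, TTG, GTG, CAA and TAA for both genes. The stop codon shows how much output survives without a usable start at that position.

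Third, assay three clones of every construct, all confirmed by sequencing and sampled at the same growth phase. Scale each gene to its own ATG version.

Fourth, look at TAA and CAA. If either leaves substantial glucuronidase activity, suspect a second start, especially if your reading turned up a candidate.

Fifth, compare the two profiles. If they agree within the error you can tolerate, let GFP suggest a few weak codons and confirm the final one in uidA.

With the mismatch you describe, you can choose a start without resolving the mechanism. Set the GFP values aside, replace the uidA start with NNN, and screen against the ATG parent. Sequence the clones that repeatedly give the low activity you want, and keep one of those, whatever its codon.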